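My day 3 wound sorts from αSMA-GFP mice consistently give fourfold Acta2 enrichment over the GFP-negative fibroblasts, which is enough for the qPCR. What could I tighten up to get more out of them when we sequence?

A consistent fourfold is a workable start at day 3, when activation is still a continuum, but check what's in your negative fraction before sequencing.

1. Stain both fractions for αSMA. GFP can trail the protein early on, though that's uncertain in skin, and tighter gates won't remove activated cells that are still dark. If over about 10% of negatives stain, sort fixed cells on αSMA (pilot RNA quality), validate a later day, or describe the negatives as mixed.
2. Leave a gap between gates, taking clear positives and clear negatives.
3. Exclude dead cells, doublets, CD45, CD31 and EpCAM. Gate on PDGFRα if it survives digestion, since pericytes and smooth muscle are also green.
4. Trim wounds to a 1 to 2 mm margin and keep digestion times identical.
5. Sort 10,000 or more live cells directly into lysis buffer, aiming for a RIN above 7.
6. Sequence paired fractions from four to six mice at about 30 million reads each.

Try the new gates once by qPCR for Acta2, Postn and Rgs5. If yield suffers, keep your current gates and add mice.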